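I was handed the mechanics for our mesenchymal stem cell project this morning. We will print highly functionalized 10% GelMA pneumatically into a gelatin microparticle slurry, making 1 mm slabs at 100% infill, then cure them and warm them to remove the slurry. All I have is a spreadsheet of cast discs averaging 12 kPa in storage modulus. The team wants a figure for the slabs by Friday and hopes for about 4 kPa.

My first instinct is to allow for a little dilution and porosity, divide by three and announce that we are on target. But that treats the slab as nearly solid, and full infill only tells me where the nozzle goes. Slurry particles probably get caught in the ink and leave holes throughout it when they melt. I should expect to lose over nine tenths of the stiffness, which changing supplier is unlikely to recover.

So I will divide 12 kPa by 15–20 and tell the team to plan for 0.6–0.8 kPa, perhaps lower. I will label that an order-of-magnitude estimate. The divisor has a slender basis, and dilution or weaker curing could share the blame, so I need our own numbers.

I will book three independent print runs and cast controls from the same ink each time. I will write down the pressure, since uneven pneumatic flow may add scatter. The tight error bars in my spreadsheet would understate the uncertainty for prints.

Once the slurry is gone, I will punch 8 mm discs from both groups and measure G′ between sandpaper-faced parallel plates at 37 °C, 1% strain and 0.1 rad/s. Cast G′ divided by printed G′ then becomes our working factor, to be rechecked with any new supplier, lot or bath.

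Spare discs will spend a day at 37 °C in our culture medium, because phosphate-buffered saline can exaggerate swelling. I will weigh them wet, freeze-dry them and divide wet mass by dry mass. A ratio about double that of the castings would fit severe softening. I must not turn it into a modulus by concentration-squared scaling, which would imply only a fourfold drop.

Finally, I will retest cell-laden slabs during the first week. Cells should matter little initially, but vigorous growth can soften the gel further. My report will specify bulk stiffness, since cells may feel something different locally.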